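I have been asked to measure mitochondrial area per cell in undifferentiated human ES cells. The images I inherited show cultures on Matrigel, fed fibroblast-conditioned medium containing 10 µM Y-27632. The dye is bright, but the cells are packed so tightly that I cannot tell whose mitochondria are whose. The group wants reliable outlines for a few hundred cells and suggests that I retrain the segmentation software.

Software will struggle with borders that I cannot see myself, so I would rather change the dish. Y-27632 blocks ROCK, which normally sustains the myosin II activity that junctions need, but on Matrigel colonies survive 10 µM. The same medium and dose on untreated polystyrene should give attached, mostly separate cells that keep self-renewing, odd as that sounds for uncoated plastic.

I will dissociate with trypsin-EDTA, plate about 10,000 cells/cm², include the drug in every feed, and image the dish floor on days 2–3. I must keep the conditioned medium, because in mTeSR the cells would not stick to this surface. If our objective cannot work through plastic, my fallback is Matrigel with 20 µM, which loosens junctions.

This behaviour is documented by only one laboratory, so I will try a pilot dish first. I want to see Oct3/4 and Nanog retained, fewer E-cadherin lines between cells, and colonies returning on Matrigel without the drug. My report will also state that the mitochondria were measured under ROCK inhibition.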